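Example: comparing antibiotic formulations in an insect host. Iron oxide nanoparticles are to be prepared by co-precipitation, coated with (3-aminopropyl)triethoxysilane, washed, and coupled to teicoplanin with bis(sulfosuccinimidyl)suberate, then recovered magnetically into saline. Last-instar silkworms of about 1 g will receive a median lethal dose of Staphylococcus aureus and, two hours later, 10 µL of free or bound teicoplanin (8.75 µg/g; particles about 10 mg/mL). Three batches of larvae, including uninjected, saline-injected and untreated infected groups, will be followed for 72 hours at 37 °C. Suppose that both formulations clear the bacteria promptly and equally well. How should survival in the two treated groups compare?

Suppose the bound-drug group survived poorly while every control behaved properly. The formulation might be declared a weaker antibiotic, yet bacterial clearance is equal by assumption. The deaths would have to come from something that only this group received, namely the particles or residues from their preparation. Neither uninjected nor saline-injected larvae would reveal that.

The carrier dose is 10 µL at 10 mg/mL, or about 100 µg per larva, equivalent to 100 mg/kg. Amino-coated surfaces can damage membranes, and aggregates can provoke haemocyte responses and melanisation. To erase the treatment benefit, however, the particles would have to kill about half the larvae, and even a clear gap between treatments would need roughly 15 to 20% mortality. That is unlikely here. Iron oxide has low acute toxicity and dissolves slowly, coupling consumes some surface amines, and haemolymph proteins should quickly coat the remaining surface. An open circulation also has no capillary beds for aggregates to block. Uptake by haemocytes is much more likely than death within three days.

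Residual reagents are the other candidate. Washing removes free silane and precipitation base, while the crosslinker's reactive esters hydrolyse in water and its soluble products are left behind during magnetic recovery. Lethal carryover in 10 µL would require a substantial washing failure. Uninfected larvae given the particles would test both possibilities directly, but there is little reason to expect them to die.

Survival should therefore be high and about equal in the two treated groups, close to that of the saline-injected controls. Both should clearly exceed the untreated infected group, in which about half will die, or more if the lethal dose was defined at an earlier time point.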